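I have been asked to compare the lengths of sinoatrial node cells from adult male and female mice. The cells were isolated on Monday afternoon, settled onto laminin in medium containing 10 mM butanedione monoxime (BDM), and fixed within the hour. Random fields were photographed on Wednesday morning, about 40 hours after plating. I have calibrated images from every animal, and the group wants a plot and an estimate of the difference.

These cells were fixed within an hour, so Wednesday's photographs record Monday's shapes.

I would worry if they had spent those 40 hours alive in BDM. Cells cultured that way shorten and round up much as they do without an uncoupler, although a few still look fresh. For that job I would use 20 µM (S)-nitro-blebbistatin, which preserves length and spindle fraction. Ordinary blebbistatin at about 6.5 µM keeps length but loses some spindles. Results differ between labs, so I would check that choice on whole fields at 0 and 40 hours.

Here, fixation left no time for deterioration in culture. I have no reason to change the supplement or repeat the isolations, and I can do the usual analysis.

1. I will code the files to hide each animal's sex and confirm the image scale.
2. I will set the inclusion rule before measuring. Every intact, elongated node cell with both ends visible qualifies, and the legend will say that rounded cells were excluded from the lengths.
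3. I will trace each cell along its midline, since a straight line between the tips underestimates a curved cell. Fresh cells average roughly 90 µm, which gives me a rough check on the calibration.
4. I will average the lengths within each mouse, because cells from one animal are not independent replicates.
5. I will decode the files and subtract the mean of the female averages from the mean of the male averages, calculating a 95% confidence interval with mice as the units.
6. I will plot one point per mouse on an axis starting at zero and list the numbers of animals and cells.

The result can be reported as a comparison of freshly isolated, fixed cells.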